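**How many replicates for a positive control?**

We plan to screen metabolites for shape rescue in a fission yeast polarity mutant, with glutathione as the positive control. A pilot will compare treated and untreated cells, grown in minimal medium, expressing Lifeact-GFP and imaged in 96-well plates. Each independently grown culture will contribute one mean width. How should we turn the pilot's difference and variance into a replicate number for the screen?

**Best answer**

Most people would warn against counting cells as replicates, but one mean per culture takes care of that.

I'd look at the reporter, which binds a working structure in every well. A measuring reagent can change the process it follows, and repetition only reproduces the bias. In bacterial export assays, too much of the unlabelled metal added to chase out a tracer can slow the tracer's exit, possibly by inhibiting the cells or diluting the tracer inside them.

Here the shift may be towards health: Lifeact can partly correct an actin mutant's shape, leaving glutathione less to fix. Halving the difference roughly quadruples the replicates required, so you could budget for a huge screen or discard a good control.

Masking rests on one mutant, so test for it before calculating anything. Pilot wild type and mutant, each with and without reporter and glutathione, measuring calcofluor-stained width at the septum. For each replicate, take untreated minus treated width as rescue. Subtract tagged rescue from untagged rescue and report a confidence interval. If the reporter shifts the baseline or response, screen untagged cells and use their variance. If even those don't respond, try deleting a glutathione-degrading dipeptidase, with untreated double mutants as the baseline, before fixing your replicate number.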